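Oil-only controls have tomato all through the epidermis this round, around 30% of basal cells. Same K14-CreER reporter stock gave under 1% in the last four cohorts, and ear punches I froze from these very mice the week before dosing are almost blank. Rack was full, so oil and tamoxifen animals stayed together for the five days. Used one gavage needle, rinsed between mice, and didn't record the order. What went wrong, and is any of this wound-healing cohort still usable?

Your oil controls almost certainly received tamoxifen. Five days of co-housing is the likeliest route, because treated mice shed the drug and its active metabolites in feces and urine, and cagemates take them in by coprophagy and grooming. The shared needle may have added some, since rinsing removes oil poorly. The blank punches and four clean cohorts argue strongly against spontaneous leak.

The other source worth checking is the oil itself. Give two or three naive, separately housed reporter mice the same oil with a new needle, and put another two or three, undosed, in with freshly treated animals. Examine their skin a week after exposure ends. Meanwhile, score your controls by cage. Labeling in every mouse fits housing or contaminated oil, while erratic labeling hints at the needle. Use skin far from the wound, ideally ear to match the punches, which also excludes an effect of wounding.

The cohort is partly usable. The tamoxifen animals got their intended treatment, so tracing from them should stand, provided the washout before wounding was adequate. If tomato is the only floxed allele, healing measurements are also usable descriptively, but the oil group cannot establish background labeling or exclude a tamoxifen effect. At 30%, it is also too densely labeled for clonal analysis. Your punches and earlier cohorts support a low baseline, as long as you report them as such.

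If you were also deleting a gene, treat the controls as mosaic knockouts. Measure deletion at that locus by qPCR on epidermis, since tomato reporters often recombine more readily than other alleles. A difference between groups may be an underestimate, and no difference is uninterpretable, so that comparison needs repeating.

Next time, cage the groups separately from the first dose onward, use fresh oil and dedicated needles and syringes, and handle controls first. For a knockout study on a full rack, give everyone tamoxifen and use Cre-negative littermates as controls, which lets them share cages.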